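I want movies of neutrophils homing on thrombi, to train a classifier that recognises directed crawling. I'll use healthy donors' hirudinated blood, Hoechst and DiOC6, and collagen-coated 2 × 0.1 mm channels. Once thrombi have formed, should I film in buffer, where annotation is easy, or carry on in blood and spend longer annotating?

One of your options tidies the picture by removing something that feeds the system. Wherever a behaviour relies on a constantly renewed signal, such tidying can erase it along with the background.

Blood delivers the platelets that keep thrombi growing, and that growth probably provides the guidance cue. In buffer, healthy neutrophils crawl more slowly and no longer prefer to head upstream. You would be labelling undirected tracks as directed, and the classifier would learn your mistake.

Accept the longer annotation, because formed thrombi alone won't give you the behaviour. Keep whole blood moving at 100 s⁻¹, which is 20 µL/min, with 0.6 mL plus dead volume loaded. Film from minute ten to minute thirty, and exclude rolling cells. Individuals often wander, so confirm an overall upstream bias in each continuously perfused movie before admitting it to the training set.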